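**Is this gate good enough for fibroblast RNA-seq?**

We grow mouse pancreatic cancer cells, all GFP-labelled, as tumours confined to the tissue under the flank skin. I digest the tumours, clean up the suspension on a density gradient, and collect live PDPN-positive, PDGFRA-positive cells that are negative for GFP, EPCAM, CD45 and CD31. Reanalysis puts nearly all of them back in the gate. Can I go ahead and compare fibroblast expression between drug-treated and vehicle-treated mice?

**Best answer:** Yes, your gate suits that material.

I would answer differently if you were digesting the pancreas itself. Its mesothelial covering also expresses Pdpn and Pdgfra, and dumping EPCAM, CD45 and CD31 won't get rid of it. Even stellate preparations with convincing retinoid fluorescence can contain plenty. People using that tissue should check Msln, Upk1b and GPM6A against Dpt and SCA1, and add SCA1 selection when sorting stellate cells.

Your tumours are confined under the skin, though, where there is no mesothelial lining. The host stroma doesn't acquire one just because the cancer cells came from a pancreas. Requiring SCA1 could also throw away tumour fibroblast subsets that you want.

Set your boundaries with fluorescence-minus-one controls, exclude doublets, and keep digestion times equal. Process drug and vehicle samples together on each sorting day, collect similar cell numbers, and check the RNA before making libraries. Then run your usual differential expression analysis, with each mouse as a replicate and sorting day as a batch term.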